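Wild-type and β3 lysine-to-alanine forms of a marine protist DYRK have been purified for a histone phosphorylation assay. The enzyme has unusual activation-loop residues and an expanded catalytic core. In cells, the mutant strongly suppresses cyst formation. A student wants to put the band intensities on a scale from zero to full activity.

Setting the mutant to zero could erase about half the real activity. Each band contains background plus catalysis, so wild type = mock + A and mutant = mock + fA. The surviving fraction is therefore f = (mutant − mock) / (wild type − mock).

Cyst suppression cannot establish f, because half-active mutants can dominate while inactive ones may not. Measure it for lysine, activation-loop and catalytic-aspartate mutants, using equal enzyme, linear conditions and a mock purification. Choose a well-behaved control with f near zero. Lysine tolerance is sparsely documented, so let this assay decide.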